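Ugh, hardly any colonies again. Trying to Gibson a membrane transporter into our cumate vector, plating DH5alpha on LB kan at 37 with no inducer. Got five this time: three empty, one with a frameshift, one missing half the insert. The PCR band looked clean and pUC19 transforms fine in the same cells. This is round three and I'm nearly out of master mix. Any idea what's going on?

Your transporter is probably toxic through leaky expression, since only empty or broken clones survive. pUC19 shows the cells are fine, but doesn't test assembly.

- Confirm the vector carries cymR, because DH5alpha has none. Even then, expression can burst before repressor accumulates, so cells already making CymR help.
- Transform any leftover assembly, recover and plate at 25 to 30 °C, and pick tiny, late colonies.
- Check for poor assembly, the runner-up, by PCR across both junctions from that reaction. Products point toward toxicity. Otherwise, recheck the overlaps and use DpnI-treated, gel-purified backbone.
- Stretch your mix with 5 µL reactions, including a GFP insert control.

If that fails, use a copy-reducing strain such as EPI400 for ColE1-type vectors, or switch to a pSC101 backbone with a weaker RBS. If your repressor is Marionette's CymR^AM, also consider restoring Ser110 and Ala171, since its evolved residues add leak, at least on pBBR1.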